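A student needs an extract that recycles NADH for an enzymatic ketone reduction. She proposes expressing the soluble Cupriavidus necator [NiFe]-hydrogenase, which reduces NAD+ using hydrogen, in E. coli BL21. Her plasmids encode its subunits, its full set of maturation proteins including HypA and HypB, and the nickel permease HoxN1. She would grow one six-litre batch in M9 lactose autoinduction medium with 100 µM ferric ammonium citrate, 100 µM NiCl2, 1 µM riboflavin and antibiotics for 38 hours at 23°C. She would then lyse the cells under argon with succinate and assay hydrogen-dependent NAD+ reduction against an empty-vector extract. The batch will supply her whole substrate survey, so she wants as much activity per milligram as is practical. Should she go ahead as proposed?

Activity per milligram depends on how much hydrogenase is made and what fraction receives its cofactors. Missing maturation machinery is an unlikely limit, since the full set is supplied. Slow expression at 23°C favors folding, riboflavin supports flavin supply, and lysis under argon with succinate should protect an enzyme already known to tolerate oxygen. The empty-vector extract accounts for host NAD+ reduction.

The metals need closer attention. BL21 is known to take up nickel poorly, which makes a large supplement look sensible. These cells, however, will also make HoxN1, a high-affinity importer. Nickel starts in M9, which lacks the peptides and amino acids that bind much of it in rich broth. Citrate will bind some, but it is scarce and arrives with iron. Much of the 100 µM nickel should therefore remain available for 38 hours, entering through both HoxN1 and less selective transporters.

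Once inside, little of it has a useful destination. At one nickel per enzyme of roughly 200 kilodaltons, even 1 µM in six litres could furnish about a gram of hydrogenase. The proposed dose is a hundred times that, and HypA and HypB cannot be expected to absorb a large surplus. Excess nickel can displace other metals and disturb iron handling and iron-sulfur clusters. This enzyme needs both iron at its active site and a chain of those clusters to carry electrons to NAD+. The culture could thus grow tolerably yet yield a weak extract, although results differ between laboratories, and some hydrogenase systems gain activity up to 100 µM nickel.

The added iron and the limited capacity of HoxN1 may soften the effect, so this is a substantial risk rather than a certain failure. The planned assay would not expose it, because even a badly compromised extract would beat the empty vector. With the whole survey resting on one batch, a few days of testing are justified.

She should hold the six litres and first grow small cultures of the complete strain at 1, 5, 25 and 100 µM NiCl2, otherwise as proposed. She should then scale up whichever gives the highest hydrogen-dependent activity per milligram, which will probably lie near the low end.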